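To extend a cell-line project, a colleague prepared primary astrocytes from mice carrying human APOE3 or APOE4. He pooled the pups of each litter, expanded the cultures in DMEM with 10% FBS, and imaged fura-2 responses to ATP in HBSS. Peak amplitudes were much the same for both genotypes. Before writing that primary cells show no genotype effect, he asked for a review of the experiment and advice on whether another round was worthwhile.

The natural first move is to add more cultures under the same protocol, but replication cannot recover a difference that the bath has removed. In immortalized astrocytes, APOE4 peaks are around two and a half times APOE3 peaks while serum is present. Taking away serum or its lipoproteins brings APOE3 up to match within five minutes, and his HBSS may have done the same.

That behavior rests on one pair of lines and may not carry over to primary cells. The next round should therefore test both baths directly.

1. Prepare male and female cultures separately, with at least three independent preparations per genotype and sex. The genotype difference may be confined to males, so pooling could dilute it.
2. Make the recording medium from phenol-red-free DMEM, HEPES at pH 7.4, and 10% FBS from a single lot.
3. Rinse fura-2-loaded coverslips two or three times with this medium, and give them 20-30 minutes in it before imaging.
4. Divide each preparation three ways. Keep one set in serum, move another to HBSS for five minutes, and give the third five minutes in HBSS followed by five minutes in serum.
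5. Collect baselines at 37°C and stimulate with 100 µM ATP dissolved in each set's current bath. The serum groups must have serum in the perfusate and the stimulus.
6. Correct both wavelengths for background and compute F340/F380. Extract the resting ratio, the rise to peak, and the share of that rise remaining 20 seconds later. Test whether the genotype effect depends on the bath, accounting for sex and treating preparations as the replicates.
7. Confirm any effect with a different FBS lot.

A reversible increase confined to APOE3 would indicate that HBSS masked the difference. If the genotypes match in both baths and the dye is unsaturated, he can report no detectable peak difference under those conditions, noting that neither bath reproduces brain extracellular fluid.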